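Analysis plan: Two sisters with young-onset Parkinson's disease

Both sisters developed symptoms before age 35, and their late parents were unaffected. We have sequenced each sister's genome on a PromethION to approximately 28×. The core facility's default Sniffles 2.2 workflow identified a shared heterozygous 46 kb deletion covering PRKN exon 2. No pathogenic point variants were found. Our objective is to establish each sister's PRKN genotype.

Both genotypes will remain undetermined pending depth review, because the caller's coverage filter can drop a larger deletion on the other allele. We will plot copy number, calculated as twice binned depth over the diploid baseline, across PRKN with margins of three megabases. We will then repeat calling with `--long-del-coverage 1.5`, retaining new deletions only where depth and junction reads agree, since this setting's error rate is unestablished. Large gains will be scored from depth, as neither tuning nor realignment reliably recovers them. Any second variant will be phased before we report compound heterozygosity.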